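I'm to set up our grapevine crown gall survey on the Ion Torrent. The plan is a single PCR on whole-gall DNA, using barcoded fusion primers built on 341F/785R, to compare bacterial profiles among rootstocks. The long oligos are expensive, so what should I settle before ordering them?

Whatever the sequencer, those primers yield nearly all host reads. I need a reverse primer whose 3′ base mismatches chloroplast, which nearly eliminates those reads but leaves mitochondrial ones. Proofreading can erase the mismatch, so I'll put one phosphorothioate bond between the last two bases, a safeguard proven on other templates but not chloroplast. Grapevine's apparently unprotected success with a proofreading mix is unexplained, and labs' results vary. I'll check coverage, pilot both pairs on three extracts and a blank, and buy the full set once suppression is confirmed.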